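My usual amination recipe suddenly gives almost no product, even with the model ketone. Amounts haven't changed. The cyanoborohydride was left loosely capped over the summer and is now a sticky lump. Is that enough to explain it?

Yes, that is enough. Sodium cyanoborohydride is very hygroscopic, and after a summer in humid air the lump contains water and probably decomposition products, so you are weighing out an unknown amount of active reductant. Failure with the model ketone fits that well.

Replace it, since drying won't restore lost hydride and adding extra won't give reproducible results. Send the old bottle for disposal as reactive cyanide waste, handle it in the hood, and keep it away from acids.

Before using real samples, run the model ketone with the new bottle and everything else unchanged. If the yield returns, you're done. If it doesn't, replace the ammonium salt or amine and the solvent, which may also have taken up water, and check that the pH is around 6 to 7. Injecting an old successful product will tell you whether detection has changed.

If you can't get a new bottle soon, 2-picoline borane works well in methanol with a little acetic acid, although you would need to revalidate yields before comparing with earlier data. Plain sodium borohydride is a poor direct substitute because it reduces the ketone itself.

Divide the new stock into small, tightly capped vials in a desiccator, and make solutions on the day. Repeat any samples prepared since the summer, as they may be underlabeled.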